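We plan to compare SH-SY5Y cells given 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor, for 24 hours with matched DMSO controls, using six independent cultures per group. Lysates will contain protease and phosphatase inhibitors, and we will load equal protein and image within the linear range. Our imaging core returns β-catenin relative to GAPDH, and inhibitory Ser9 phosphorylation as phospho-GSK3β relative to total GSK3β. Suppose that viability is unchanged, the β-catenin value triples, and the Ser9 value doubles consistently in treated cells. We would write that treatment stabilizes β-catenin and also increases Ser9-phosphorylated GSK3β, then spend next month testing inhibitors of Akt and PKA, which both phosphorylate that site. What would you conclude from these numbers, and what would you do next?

Your two values have different denominators, so each needs its own reading. GSK3 marks β-catenin for destruction, and a tripling is what inhibition should produce. With equal protein loaded, a threefold fall in GAPDH is implausible and would be conspicuous. Matched DMSO, unchanged viability, phosphatase inhibitors and linear imaging also make solvent, cell death and handling poor explanations. I would accept β-catenin accumulation, consistent with stabilization.

The Ser9 value is divided by the very protein the drug binds. CHIR99021 occupies the ATP site and does not need Ser9 phosphorylation to work, so a rise is not automatic. Feedback through kinases or phosphatases could produce one. But 24 hours is also long enough to change the amount of GSK3β, since inhibitor binding and sustained pathway activation can alter a kinase's turnover or its recovery in a lysate. I cannot tell from these numbers whether that happened.

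Suppose the phospho band doubled while total GSK3β held steady. Your sentence would then be right. Now suppose the phospho band stayed constant while total GSK3β halved. The core would return exactly the same value, although the cells contained no more phosphorylated GSK3β. Six consistent cultures would not distinguish these cases, and equal loading would not either, because a change in one protein barely affects the total.

That distinction decides whether next month is well spent. Akt or PKA inhibitors could lower basal Ser9 phosphorylation in either case, apparently confirming a mechanism for an increase that never occurred.

I am confident that the numbers support only a higher ratio of Ser9-phosphorylated to total GSK3β, while a falling denominator remains an open risk. Before writing more, ask the core for the separate band intensities and express phospho-GSK3β and total GSK3β each against GAPDH, which should need no new cultures. If the phospho signal itself rises and total is steady, keep your sentence and test Akt and PKA. If a fall in total explains the ratio, report that and spend the month on why GSK3β is being lost.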